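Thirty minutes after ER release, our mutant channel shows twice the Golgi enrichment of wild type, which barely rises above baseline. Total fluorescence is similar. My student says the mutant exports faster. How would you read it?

Faster export is plausible, but one time point can't establish it. Golgi signal reflects both arrival and departure, so for now I'd say only that the mutant accumulates there more at 30 minutes. I'd also want to know why wild type barely moves, since the comparison depends on it.

These are the readings I'd consider:

1. More mutant leaves the ER. This is my best bet, but it could mean either a faster rate or a larger fraction that is folded and able to leave. A faster rate gives earlier delivery, whereas a larger fraction gives more delivery at the plateau.

2. The mutant leaves the Golgi slowly. Wild type might pass through efficiently without building up. In that case, the mutant's Golgi signal will persist and its surface delivery will lag.

3. The mutant had a head start. Leaky retention would put it in the Golgi before release, so compare each construct with its own unreleased control.

4. The measurement differs. A more compact Golgi or perinuclear aggregates can raise enrichment despite similar total fluorescence. Check the raw images and mask sizes.

The most direct test is to release both at 20°C, which largely blocks Golgi exit, and measure accumulation at 0, 30, 60 and 120 minutes, using a mask that includes the trans-Golgi. A steeper initial rise for the mutant supports your student. If wild type now accumulates just as quickly, slower Golgi exit is the better explanation. Cooling can rescue folding, so pair this with a 37°C series at 0, 10, 20, 30, 60 and 120 minutes, including surface staining.

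Plot the fraction of total fluorescence in the Golgi alongside loss from peripheral ER, across three independent experiments. Adding cycloheximide at release stops new synthesis from refilling the ER.

If wild type never reaches either the Golgi or the surface, fix that construct's release first. If imaging remains ambiguous, follow Endo H resistance over time, provided the channel acquires complex glycans.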